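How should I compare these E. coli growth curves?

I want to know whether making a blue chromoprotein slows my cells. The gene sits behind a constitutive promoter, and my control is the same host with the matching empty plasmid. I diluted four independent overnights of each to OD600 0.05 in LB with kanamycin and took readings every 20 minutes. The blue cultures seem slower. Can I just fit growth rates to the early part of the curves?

Curves like yours come from cells that make the protein continuously, so its cost is present throughout exponential growth. The empty plasmid supplies the baseline for carrying the backbone under selection.

That baseline can become misleading with tet-inducible vectors, where adding anhydrotetracycline at inoculation can slow the empty-vector cells and obscure the insert's effect. There, you would postpone induction until about OD600 0.5. Your promoter is constitutive and your medium contains no inducer, so that concern does not apply. Go ahead with the fit.

Subtract the medium blank and plot ln(OD600) against time for each culture. Fit the straight portion, excluding any lag and any readings beyond the photometer's linear range. The slope is the growth rate, µ, and the doubling time is ln(2)/µ. Compare the four chromoprotein slopes with the four control slopes using Welch's t-test, and report the difference with its confidence interval. Each culture counts as one replicate. A reliably lower rate means that the chromoprotein construct slows growth under these conditions.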